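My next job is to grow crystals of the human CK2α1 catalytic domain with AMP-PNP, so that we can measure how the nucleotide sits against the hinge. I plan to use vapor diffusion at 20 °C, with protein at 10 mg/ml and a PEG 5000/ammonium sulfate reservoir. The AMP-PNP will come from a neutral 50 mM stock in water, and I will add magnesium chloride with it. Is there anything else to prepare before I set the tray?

The stock solvent does matter when this kinase is paired with inhibitor 108600. Added from DMSO, that compound gives heavy precipitate and no crystals in PEG/ammonium sulfate drops, whereas a stock in Cremophor EL, ethanol and PEG 400 gives co-crystals. My ligand, though, is freely soluble in water. No DMSO will enter these drops, so I have no organic solvent to replace. I will add the aqueous AMP-PNP and magnesium to the protein as usual, mix with reservoir solution and seal the wells.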